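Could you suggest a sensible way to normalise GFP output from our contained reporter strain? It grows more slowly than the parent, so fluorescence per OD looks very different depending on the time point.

I'd compare the strains at matched OD in exponential phase rather than at matched times. Slower growth dilutes stable GFP less, so fluorescence per OD can be higher even when production is unchanged.

1. Read OD600 and fluorescence every 10 minutes in at least three independent cultures.
2. Subtract medium blanks, then the autofluorescence of GFP-free cells at the same OD.
3. Plot fluorescence against OD and take the slope over a shared exponential window, roughly OD 0.1 to 0.4.
4. Multiply that slope by the specific growth rate to estimate GFP production per unit biomass, and report both values.

If growth is never cleanly exponential, plot the smoothed rate of fluorescence increase divided by OD instead. If cell shapes differ, check by flow cytometry, since OD may mislead. Keep any required supplement in excess throughout.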